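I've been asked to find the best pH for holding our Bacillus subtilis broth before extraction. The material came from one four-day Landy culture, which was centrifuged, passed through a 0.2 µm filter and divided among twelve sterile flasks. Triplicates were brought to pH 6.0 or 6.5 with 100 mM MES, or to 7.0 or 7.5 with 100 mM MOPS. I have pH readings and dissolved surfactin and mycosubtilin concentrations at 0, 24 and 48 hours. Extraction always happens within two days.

Lipopeptide titers from growing Bacillus can depend on the buffer as well as the pH, because 100 mM MES can reduce production severalfold. The evidence for that is narrow, but if these were live cultures I would use MOPS throughout, tolerate a little extra drift and sample past two days to catch late surfactin.

Here, though, the cells were filtered out before either buffer went in. Every flask received the same finished product, and there is no synthesis left to suppress. Choosing the buffers by pKa was appropriate, and 48 hours covers the whole holding period.

I'll analyze this as an ordinary storage experiment. After confirming that pH held, I'll compare the time-zero values for immediate losses, since surfactin becomes less soluble in acid. For each flask and compound, I'll calculate percent remaining as 100 times the later concentration divided by the initial one. Then I'll compare the means and their uncertainty, and recommend the condition that keeps the most of both products in solution.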